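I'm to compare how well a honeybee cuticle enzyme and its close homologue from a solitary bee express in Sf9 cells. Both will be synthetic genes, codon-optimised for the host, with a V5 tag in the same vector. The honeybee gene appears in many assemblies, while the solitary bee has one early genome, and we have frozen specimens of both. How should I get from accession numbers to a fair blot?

Codon bias is the obvious worry, but both genes will be optimised for the same cells. What interests me more is that I'd be manufacturing a protein on the word of a single record. A supplier makes what I specify and checks it against what I specified. If a few residues were recorded wrongly without breaking the frame, nothing downstream would flag them, although they might ruin the yield.

For me, that record is the solitary bee's. I have no evidence that it's wrong, but if it is, I could report a poorly expressed enzyme that no bee actually makes.

I know of one such case. RefSeq glycoprotein H from rhesus lymphocryptovirus has what is probably an assembly error near residue 614. It stays in frame and looks well conserved, yet lacks a cysteine and expresses far worse than the resequenced version. So resemblance and matched constructs won't be enough for me either.

I'll start by sequencing the coding region from our specimens. Then I'll align that translation, the database version and several bee homologues, and read every difference. Wherever a cysteine vanishes, a proline appears or mismatches cluster by a gap, I'll inspect the native DNA. I'll order the version backed by reads and conservation, then blot equal total protein in a dilution series and compare unsaturated bands.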